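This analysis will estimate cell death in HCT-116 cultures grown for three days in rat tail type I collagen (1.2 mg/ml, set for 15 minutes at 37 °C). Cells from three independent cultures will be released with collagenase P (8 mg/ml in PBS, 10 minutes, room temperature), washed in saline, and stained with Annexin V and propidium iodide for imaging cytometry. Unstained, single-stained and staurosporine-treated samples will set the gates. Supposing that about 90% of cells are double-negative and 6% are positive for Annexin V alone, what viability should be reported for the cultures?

Double-negative cells have intact membranes and no detectable surface phosphatidylserine, so they form the viable fraction. The 6% positive for Annexin V alone are conventionally scored as early apoptotic, leaving about 4% that take up propidium iodide.

Release from the gel could injure cells and make healthy ones stain. The collagenase is concentrated, but ten minutes at room temperature is a brief exposure, with little time for new apoptosis to develop. Even if handling caused all the Annexin-only staining, viability would rise only to 96%.

In the other direction, fragile dead cells could be lost during digestion and washing. Losing half of the propidium-positive cells would lower the true figure only to about 87%. Bringing it down to 80% would require unseen dead cells outnumbering all the stained cells recovered, which nothing here suggests for a short culture in dilute collagen.

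Annexin V also needs calcium, so staining in plain saline could hide apoptotic cells. However, the saline is a wash, staining normally takes place in calcium-containing binding buffer, and the staurosporine control would expose a failure of binding.

Viability should therefore be reported as about 90% of recovered cells, with about 6% early apoptotic and 4% late apoptotic or necrotic, giving the mean and spread across the three cultures. The Annexin-only cells should not be added to the viable fraction.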